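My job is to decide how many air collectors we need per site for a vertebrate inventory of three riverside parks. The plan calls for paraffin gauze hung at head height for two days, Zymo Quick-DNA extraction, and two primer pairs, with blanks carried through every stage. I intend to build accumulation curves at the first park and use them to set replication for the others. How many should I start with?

Contamination is what everyone will ask about, but the blanks should expose it.

What bothers me is that I would be calibrating effort on a coated collector without asking how well it gives up usable DNA. An accumulation curve describes only what survives the entire procedure. If a material catches well but hinders processing, each replicate contributes less, and adding replicates repeats the handicap.

Paraffin may be such a material, though nobody has established interference as the cause. My curve would probably climb slowly, and I could either budget for far too many extractions or mistake its shallow slope for a nearly complete inventory.

So the collector and kit come before the number. Dry cotton gauze with DNeasy Blood & Tissue yields something like twice the taxa of our planned pairing. That figure is tentative, and area and mounting may contribute. Swapping only the gauze would gain little, since cotton loses most of its lead with Zymo. Going stickier with plate seals would bring off-target bands that resist troubleshooting.

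I'll specify sterile 7.5 cm cotton squares on clean steel rings, extracted whole with DNeasy after an hour's lysis and no bead beating. Richness can still be rising at a dozen collectors, so I'll start with eighteen. I'll plot wild taxa separately from domestic ones, and add collectors for as long as the wild curve climbs.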